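When does a product of the right size prove that an enzyme has worked? DNA mismatch repair is often scored by restored cutting with PstI. Yet PstI can nick one strand of an unrepaired site, and a nearby nick in the other strand, made by the repair nuclease, releases the same fragments. Repair reads high. Any measurement of size alone adds together all the routes to that size.

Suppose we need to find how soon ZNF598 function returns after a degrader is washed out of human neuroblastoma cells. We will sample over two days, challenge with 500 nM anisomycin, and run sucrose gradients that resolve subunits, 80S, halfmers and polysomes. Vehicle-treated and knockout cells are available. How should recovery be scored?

Halfmers are tempting, because splitting a ribosome can strand a 40S subunit on its mRNA. Like the DNA fragments, however, they have another source. They persist in anisomycin-treated knockouts, possibly as stalled initiation complexes, so function would seem to return too early.

The repair assay can be corrected by subtracting a reaction without polymerase. Scaling halfmers to the knockout is no equivalent cure, because dividing by a tiny control difference magnifies noise. Use what ZNF598 loss does suppress, which is the conversion of polysomes into both 60S and 80S. The combined score still needs validation for degraders.

1. Profile washout, vehicle and knockout cells with and without anisomycin.
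2. Integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance, recording halfmers separately.
3. For each, calculate Δ as the treated fraction minus the unstressed fraction.
4. Calculate percentage recovery as 100 × (Δwashout − Δknockout)/(Δvehicle − Δknockout).
5. Average the measurements whose controls differ by clearly more than replicate noise.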